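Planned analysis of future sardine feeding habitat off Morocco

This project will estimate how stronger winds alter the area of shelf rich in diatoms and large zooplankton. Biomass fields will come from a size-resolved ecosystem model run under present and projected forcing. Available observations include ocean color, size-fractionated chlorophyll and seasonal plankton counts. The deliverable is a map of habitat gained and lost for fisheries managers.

Habitat projections require a credible baseline community. When one low-food refuge applies across grazer sizes, realistic total chlorophyll can conceal a picoplankton-dominated shelf with few diatoms, making the habitat maps misleading.

Ahead of any wind scenario, feeding will be calculated from max(F − 0.012·V^0.27, 0), where F is a grazer's preference-weighted prey sum in mmol C/m³ and V is its volume in µm³. Larger prey thereby gain more protection. As this relationship remains tentative, projections will proceed only once its coast-to-offshore composition has been checked against the counts and a constant-threshold baseline.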